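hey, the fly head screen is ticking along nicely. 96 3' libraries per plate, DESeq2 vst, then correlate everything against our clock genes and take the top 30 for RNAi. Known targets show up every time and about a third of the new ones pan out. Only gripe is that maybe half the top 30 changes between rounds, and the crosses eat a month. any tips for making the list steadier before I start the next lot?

Pool your rounds and pick by how often a gene makes the list under resampling. Your screen sounds healthy: rank 20 and rank 60 probably have nearly identical correlations, so a little noise swaps them around the cutoff.

1. Drop failed or very shallow libraries and weakly expressed genes. Around 10 counts in a quarter of samples is a sensible start, and it's lenient enough to keep most cycling genes.

2. Run vst on all comparable plates together, then use limma's removeBatchEffect for plate, protecting time point and genotype in the design. If plates differ a lot, correlate within each and average the Fisher z values instead.

3. Use Spearman or bicor so a few odd wells can't carry a gene. If you combine clock genes into a score, keep the per/tim/vri group separate from Clk/cry, since their opposite phases cancel out.

4. Bootstrap the samples within plates 500 times, keeping libraries from the same biological sample together, and record how often each gene reaches the top 30. Cross those above roughly 70% first, then fill the remaining slots by median rank and RNAi line availability.

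Before committing the month, see where last round's dropouts landed. If they're still in the top 100 or so, it's ordinary cutoff noise and pooling should help. If they fell by thousands, look for a plate effect or a change in collection times, sex or dissection. Eye or fat body markers among the unstable genes would point to tissue composition. Also plot those genes and your clock genes against log library size, since vst can leave gene-specific trends that shift correlations, perhaps only modestly within a plate. If they track it, add it as a covariate in step 2 and check that known targets survive. Spreading time points and genotypes across each future plate makes all of this easier to correct.

You can also try the new ranking on the genes you've already crossed, to see whether validated hits sit above the failures. If they don't, the borderline candidates are probably about equally good, and I'd choose among them on biology and get the crosses going. A one in three hit rate is well worth keeping.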